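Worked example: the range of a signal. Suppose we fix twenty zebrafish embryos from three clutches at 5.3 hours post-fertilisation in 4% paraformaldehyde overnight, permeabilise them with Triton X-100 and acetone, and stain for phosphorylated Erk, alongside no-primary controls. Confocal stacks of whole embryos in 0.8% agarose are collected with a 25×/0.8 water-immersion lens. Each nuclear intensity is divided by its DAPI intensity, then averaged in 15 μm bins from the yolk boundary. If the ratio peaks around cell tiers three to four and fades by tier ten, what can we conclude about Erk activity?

I am measuring antibody fluorescence relative to DNA fluorescence, so I first wonder whether curvature and yolk scattering could draw this profile. Dividing by DAPI cancels shared losses, although imperfectly, because blue light attenuates faster with depth. If Erk phosphorylation were uniform, I would expect a flat ratio or a gradual drift with depth. To mimic this result, the residual error would have to rise and then fall substantially at the same tiers across twenty embryos, which seems unlikely.

What else could contribute? Yolk autofluorescence would be strongest at the boundary and would appear in the no-primary controls. Yolk syncytial nuclei could lower the first bin if included, so I would exclude them, but they cannot explain the decline towards tier ten. Nonspecific primary binding escapes the control, yet I see no reason for it to form a band just where marginal Fgf signalling is expected.

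I conclude that Erk activity, as reported by nuclear phosphorylation at 5.3 hours, occupies a marginal domain roughly ten tiers deep, peaking at tiers three to four and lower beside the yolk. This gives the average range of the response, without establishing how far the ligand travels or what causes the marginal dip.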